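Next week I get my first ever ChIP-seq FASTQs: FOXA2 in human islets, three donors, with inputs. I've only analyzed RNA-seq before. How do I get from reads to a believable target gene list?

I'd run nf-core/chipseq on GRCh38 in narrow-peak mode, pair each donor with their own input, keep peaks found in at least two donors, and only then assign genes. The last step is the least certain, because FOXA2 mostly binds enhancers away from promoters.

If you'd rather learn by running the steps yourself, trim with fastp, align with Bowtie2, keep reads with MAPQ of at least 30, and remove duplicates and ENCODE blacklist regions. Call each donor with MACS2 using -g hs -q 0.05, adding -f BAMPE for paired reads or --nomodel with --extsize set to your insert size for single reads, and make normalized bigWigs with deepTools.

Before trusting the peaks, look for about 20 million usable fragments per sample, similarly deep inputs, and at least 1% of ChIP reads in peaks, preferably over 5%. Expect thousands to tens of thousands of sites. Run HOMER or MEME-ChIP on 200 bp windows around the top 1,000 summits, where a centered forkhead motif is your best evidence of success. In IGV, inspect PDX1 and ABCC8/KCNJ11. If one donor gives far fewer peaks, suspect ChIP quality before biology, and rely on the other two if it clearly failed.

Also repeat each call without its input, since an input that underestimates background can add weak peaks. Keep the inputs unless they multiply the count severalfold with flat, motif-poor sites. In that case, use the no-control calls for all donors, dropping sites with an obvious input pileup.

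Build the gene list in tiers. Start with peaks within about 2 kb of the start site of an islet-expressed gene, then link distal peaks using published islet enhancer maps and promoter capture Hi-C. Use the nearest expressed gene within 50 to 100 kb as a labeled, lower-confidence fallback. Binding alone gives candidates, so reserve "direct target" for genes that also respond to FOXA2 perturbation in islets or a beta cell model. For pathways, use GREAT, since ordinary RNA-seq enrichment tools ignore that genes with large regulatory regions collect more peaks.

This week, rehearse on a public FOXA2 dataset, such as ENCODE's HepG2 experiment. You'll sort out installation problems and see what good tracks look like before yours arrive.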